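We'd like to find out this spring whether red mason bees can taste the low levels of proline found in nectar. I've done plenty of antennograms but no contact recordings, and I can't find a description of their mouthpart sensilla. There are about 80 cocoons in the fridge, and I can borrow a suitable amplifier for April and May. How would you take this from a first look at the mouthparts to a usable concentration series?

I'd spend two weeks finding hairs that respond to sucrose, then test proline on one identifiable group. Keep the cocoons at 4 °C and warm six to eight at a time to room temperature, allowing a few days for emergence. Practise on males, usually in the smaller cocoons, and aim to finish the females by mid-May, as prolonged chilling weakens them.

Before the amplifier arrives, examine three or four heads under dissecting and compound microscopes. Use honeybee and bumblebee descriptions as your guide, looking for blunt hairs on the galeae, labial palps and glossa, and photograph a numbered map. SEM helps, but electrical contact at the tip is good evidence of a pore.

Check that the amplifier suits tip recording, as a TastePROBE does, because the contact offset can saturate others. Chill and harness a bee, wax down the rinsed mouthparts, and insert a chlorided silver reference into the head. Slip a capillary with a 10 to 20 µm opening over one hair for two seconds, filtering at 100 to 3,000 Hz and sampling at 20 kHz or more. Screen with 100 mM sucrose in 1 mM KCl, refreshing the tip just before contact because evaporation concentrates it.

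On about six bees, try electrolyte alone and 1, 10 and 100 mM L-proline, including hairs that ignore sucrose. If water spikes swamp the blank, try 30 mM tricholine citrate instead. Then run 0.01, 0.1, 0.3, 1, 3, 10 and 100 mM, which brackets typical nectar levels of up to a few millimolar. Work upwards, three minutes apart, with a blank and sucrose at each end. Aim for three hairs on each of 12 females, comparing first-second counts with blanks and treating bees as replicates.

If proline alone does nothing, compare 30 mM sucrose with and without 2 mM proline, since it may modify the sugar response. Offer spare bees a similar feeding choice too, because silent mouthpart hairs wouldn't exclude tasting elsewhere.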